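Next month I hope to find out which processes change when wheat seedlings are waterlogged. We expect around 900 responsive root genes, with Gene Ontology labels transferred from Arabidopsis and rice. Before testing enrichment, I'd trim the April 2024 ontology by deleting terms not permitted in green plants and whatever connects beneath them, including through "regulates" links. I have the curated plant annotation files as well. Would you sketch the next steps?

Hold the trimming until you have seen what it takes. In that release, your settings erase curated labels from both donor species: epidermal cell fate specification in Arabidopsis and regulation of vasculature development in rice. Any wheat genes inheriting those labels would lose them too, though I can't predict how many.

List the deletions with and without "regulates" links, then intersect them with your curated plant files. Read the evidence behind every hit. Relabel it where a plant term fits, make an exception where it is sound, and drop it where unsupported. Then trim the rest and test enrichment.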